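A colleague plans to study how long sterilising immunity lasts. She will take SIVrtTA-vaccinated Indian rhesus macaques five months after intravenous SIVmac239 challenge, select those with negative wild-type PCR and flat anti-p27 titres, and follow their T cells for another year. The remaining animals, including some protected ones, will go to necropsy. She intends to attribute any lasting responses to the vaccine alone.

The selection rule cannot support that attribution. Animals meeting it can have node CD8+ responses to Nef, which the vaccine doesn't supply, and there are informal, unmeasured observations of Nef in their spleens. Both probably stem from a contained or cleared challenge infection, which could influence later immunity.

She should use the scheduled necropsies to check, above all adding unchallenged animals matched for vaccine and time since vaccination. Stored pre-challenge blood won't reveal background in these tissues.

Mesenteric node cells need 14 hours with challenge-specific Nef 15-mers, overlapping by 11, at 5 µg/ml. After staining for IFN-γ, TNF-α, IL-2 and IL-17, she should count CD8+ responses exceeding 0.01% once each combination's medium-only background is removed. Spleen should be stained with KK77 for wild-type Nef. Both assays need blinding and naive and infected controls.

Comparable signals in unchallenged vaccinees would give no grounds for reclassification, whereas signals exclusive to challenged animals would indicate probable controlled or cleared infection. Neither outcome certifies her living animals, so she should enrol them as "protected from overt infection" and drop the vaccine-only attribution.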